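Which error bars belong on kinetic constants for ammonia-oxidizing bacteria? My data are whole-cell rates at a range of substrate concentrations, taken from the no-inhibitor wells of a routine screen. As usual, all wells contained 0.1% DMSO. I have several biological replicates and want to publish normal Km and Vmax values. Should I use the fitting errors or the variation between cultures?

Variation between cultures is the right basis, but no error bar will reveal a bias shared by every well. Your DMSO can push both apparent constants down by something like a tenth to a third without any growth penalty. Nitrosospira multiformis seems to be hit harder than Nitrosomonas europaea. Your estimates could therefore be precise and still too low.

Publish means and confidence intervals from fresh solvent-free curves. The literature is mixed on this effect, so find out whether it applies to your strain:

1. Wash about four independent cultures, and assay each with and without 0.1% DMSO at identical pH and temperature.
2. Continue to saturating substrate, because rates at the low end barely move when both constants fall together.
3. Fit the curves individually and form each culture's DMSO-to-solvent-free ratios for Km and Vmax.
4. On the log ratios, compute 95% limits as mean ± t × SD/√n, then back-transform.

Treat the screening wells as uninhibited only if both intervals are contained in your acceptable range. Otherwise, describe their values as specific to DMSO, and report the measured bias separately.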